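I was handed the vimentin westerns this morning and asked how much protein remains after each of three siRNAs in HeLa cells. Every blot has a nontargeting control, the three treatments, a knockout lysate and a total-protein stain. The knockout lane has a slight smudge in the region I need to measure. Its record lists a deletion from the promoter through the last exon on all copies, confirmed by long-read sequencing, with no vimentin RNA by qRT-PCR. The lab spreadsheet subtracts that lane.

I first need to decide whether that smudge could be vimentin. I would take the possibility seriously if the line had a small edit at or just after the start codon. Those alleles can keep their mRNA and make some protein, probably by starting farther downstream, even when discovery proteomics sees nothing. I would then need a separate line without the transcript to find the true zero.

But this record already describes such a line. Every copy of the gene is gone, the locus has been sequenced, and the RNA is absent. No downstream ATG remains to start from. The smudge is background, and the spreadsheet is right to subtract it.

I will choose an unsaturated exposure, draw equal boxes in all lanes, and normalize each reading to total protein. For each siRNA, the fraction remaining will be (treated − knockout)/(nontargeting − knockout), with all three values taken from the same blot. Then I will summarize across independent transfections and send back the means with their spread. I need no additional control line.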